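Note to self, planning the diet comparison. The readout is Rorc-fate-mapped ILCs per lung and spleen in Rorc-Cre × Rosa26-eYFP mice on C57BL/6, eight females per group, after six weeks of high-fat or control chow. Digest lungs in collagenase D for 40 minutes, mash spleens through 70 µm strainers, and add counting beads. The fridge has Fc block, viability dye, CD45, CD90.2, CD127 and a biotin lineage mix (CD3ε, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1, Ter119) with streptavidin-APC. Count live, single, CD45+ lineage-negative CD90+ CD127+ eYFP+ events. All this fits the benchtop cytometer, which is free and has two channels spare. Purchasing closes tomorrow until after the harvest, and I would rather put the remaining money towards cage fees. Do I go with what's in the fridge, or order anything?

The first thing I wonder about is the digest, since a longer one releases more lung cells but costs viability and surface epitopes. Forty minutes in collagenase D is fairly gentle, so I would leave it. Mashing may miss some spleen ILCs, and beads will not correct for that, but both groups get the same treatment. The mix lacks NK1.1, yet conventional NK cells are mostly CD127 negative and eYFP negative, and adding it would discard former ILC3s that you want to count. You don't need RORγt staining either, because your readout is expression history.

That history is what bothers me. Rorc is expressed in double-positive thymocytes, so essentially all αβ T cells in these mice are eYFP positive. Most are also CD45, CD90 and CD127 positive. Your four positive markers therefore do almost nothing to exclude them, and the whole separation rests on the APC channel.

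Are three antibodies against the T cell receptor complex enough? They give a bright signal on most T cells, but CD3 and the receptor are internalised together, so a cell that is dim for one tends to be dim for the other. Tightening the gate removes more of those cells until it starts cutting into real ILCs, while loosening it recovers ILCs and admits T cells. Here the abundance makes leakage the greater danger. Assuming a typical 25 million T cells per spleen, just 0.1% escaping gives 25,000 cells, which could match or exceed the ILC population. I don't know that your leak is that large, but high-fat feeding can alter T cell numbers and activation, so you cannot count on it cancelling between groups.

What would help is a T cell marker that stays on when the receptor goes down. CD4 would remove genuine LTi-like cells. CD5 is on nearly all αβ T cells and absent from the great majority of mouse ILCs, and in its own channel it would let you see the contamination.

Order one directly conjugated anti-CD5 tomorrow, in a spare channel with little eYFP or APC spillover, and count only the CD5-negative events in your existing gate. I am confident that this is worth one vial's share of the cage money.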